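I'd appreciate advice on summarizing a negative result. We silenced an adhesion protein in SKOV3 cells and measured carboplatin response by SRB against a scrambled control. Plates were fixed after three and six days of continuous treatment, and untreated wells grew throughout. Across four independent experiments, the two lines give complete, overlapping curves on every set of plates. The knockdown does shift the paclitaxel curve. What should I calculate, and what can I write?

You can analyze this as an ordinary negative result. Overlapping carboplatin curves are doubtful when the only readout comes at around three days, before delayed death may have separated the lines. Your six-day plates, with controls still growing, already address that concern.

Normalize each line to its untreated wells, fit the curves, and calculate IC50(knockdown)/IC50(scrambled) per experiment and duration. Average the log ratios and back-transform the mean and its confidence limits. Report those alongside the sentence, "Knockdown had no detectable effect on carboplatin response after three or six days of exposure."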